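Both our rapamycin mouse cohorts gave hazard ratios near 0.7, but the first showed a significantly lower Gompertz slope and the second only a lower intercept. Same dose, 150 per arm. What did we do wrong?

Probably nothing. The split between Gompertz slope and intercept can change between cohorts even when the hazard ratio replicates and one fit is highly significant. The estimates compensate for each other, so extra early deaths among treated mice mimic slower ageing, while unusually few push the benefit into the intercept.

I'd check these in order:

1. Sampling noise may be enough. With 150 per arm, the 95% interval on a slope difference is roughly plus or minus 18% of the slope, and significance in only one cohort doesn't show that the cohorts differ. Fit each by maximum likelihood from treatment onset, and compare the slope effects with z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), then likewise the intercept effects. Centre age near the median lifespan to reduce the correlation when plotting joint confidence regions.
2. A few early or late deaths may be tilting one fit. Overlay the fits on the Kaplan-Meier curves, then refit with a Makeham term, from a common later age, or with the longest lives censored. Avoid regression on binned log mortality, which is biased when deaths are sparse.
3. The cohorts may really differ. Compare the control curves, sex ratio, starting age, diet, housing, euthanasia criteria and drug levels in any saved chow, though two cohorts may not separate such effects from fitting artefacts.

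Lead with the survival curves and cohort-stratified hazard ratio, and give both parameters with intervals for each cohort. You have replicated the survival benefit, but leave the split unresolved until it recurs with similar direction and size, since within-cohort intervals omit variation between cohorts. Settling a 10% slope change would take at least a thousand mice per arm, spread over independent cohorts.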